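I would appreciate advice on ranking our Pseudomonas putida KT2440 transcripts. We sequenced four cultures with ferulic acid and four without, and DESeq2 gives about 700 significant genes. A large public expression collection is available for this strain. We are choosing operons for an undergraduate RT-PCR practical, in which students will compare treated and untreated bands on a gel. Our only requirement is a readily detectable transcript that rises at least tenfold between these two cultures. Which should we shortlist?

Most people would sort by fold change and start at the top, and that is the right plan for your practical.

That ranking causes trouble when the aim is to find pathways responding unusually strongly for their own normal range. Genes differ in transcriptional plasticity, or variability across conditions, so habitual responders can hide constrained pathways. For that question, you would estimate plasticity from the public collection and regress it out of the fold changes.

Your requirement, however, is a tenfold difference on a gel. A habitually variable gene that rises thirtyfold serves you well, while a constrained gene that doubles does not, however remarkable that doubling is. Adjustment could push your best candidates down the list.

Keep induced genes with adjusted P < 0.05 and a log2 fold change of at least 3.32. Sort them in descending order, favoring those with ample treated counts and agreement among all four replicates. Then try primers for several operons, choosing a cycle number that stops before the reactions plateau.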